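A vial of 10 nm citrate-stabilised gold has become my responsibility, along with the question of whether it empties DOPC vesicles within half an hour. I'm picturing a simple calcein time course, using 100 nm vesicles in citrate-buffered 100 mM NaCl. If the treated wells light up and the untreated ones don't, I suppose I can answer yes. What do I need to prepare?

I need a second medium, because that "yes" would leave out half the cause. Gold of this kind and NaCl together make fluid phosphocholine vesicles leak quickly. Separately, each releases hardly any dye. My untreated wells would test salt alone and my treated wells would test the combination, so nothing on the plate would test gold alone.

I'll hydrate the lipid in 50 mM calcein with 3 mM citrate at pH 6.5 and extrude it. Then I'll remove untrapped dye by gel filtration into 500 mM sucrose with 3 mM citrate. Running that column in saline would carry NaCl into every well.

Both halves of the experiment must come from this one batch, so that a difference between preparations can't pass for a difference between media. I'll also measure the calcein solution's osmolarity and bring the sucrose medium and the saline to that value, to keep osmotic effects apart from ionic ones.

That leaves four conditions, each in triplicate at 250 μM lipid: saline with gold, saline without it, sucrose with gold and sucrose without it. I'll keep the gold dose identical and follow emission at 514 nm, exciting at 494 nm, for the half hour. Afterwards I'll add 10% (v/v) Triton X-100 and allow another 30 minutes before reading the maximum. At each time point, I'll take the gold signal, subtract the control in the same medium and divide by the maximum.

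I expect a fast rise in saline and an almost level line in sucrose. I won't describe the level line as an absence of interaction, since small gold particles still bind in low salt. With those traces, my reply will be that the gold releases calcein rapidly in NaCl medium and negligibly in sucrose, and I'll attach the half-hour percentage for each.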